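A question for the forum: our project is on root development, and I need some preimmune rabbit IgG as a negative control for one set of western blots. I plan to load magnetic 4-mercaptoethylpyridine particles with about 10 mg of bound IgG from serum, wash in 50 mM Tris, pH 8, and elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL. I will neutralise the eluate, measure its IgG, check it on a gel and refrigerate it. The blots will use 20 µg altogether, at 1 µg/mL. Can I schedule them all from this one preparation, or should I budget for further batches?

Your blots need 20 µg from about 10 mg of bound IgG, so you need to recover only 0.2%. The question is whether anything could push the usable yield below that.

Elution is the likeliest place to lose material. The ligand has a pKa near 4.8 and releases IgG when it becomes protonated and repels the positively charged antibody. In a column, fresh buffer keeps the pH down and carries released protein away. In your single batch elution, the ligand and residual Tris consume some acid, and released IgG can rebind. However, 50 mM acetate at pH 4 contains about 42 mM acetic acid. Guessing a ligand density of 0.1 to 0.3 mmol per gram, your suspension contains 2 to 6 mM ligand, so with modest wash carryover the pH should rise by only a few tenths. That could cost a noticeable part of the yield, but even a poor recovery of 10% gives you 1 mg, fifty times your requirement.

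Dilution is no obstacle either. Even if that milligram emerged in 20 mL, you would have 50 µg/mL, well above your working concentration. Ten minutes at pH 4 followed by neutralisation is mild for rabbit IgG, which routinely survives harsher elution from protein A. This ligand is less selective than protein A and may bring along some other serum proteins, but modest contamination is unlikely to matter in a control used at 1 µg/mL, and your IgG measurement and gel would expose a gross problem. Neutralised IgG also keeps well for weeks in the refrigerator when handled cleanly, which should cover one set of blots.

There is very little risk of running short. Go ahead as planned and schedule all the blots from this one preparation, without budgeting for further batches.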